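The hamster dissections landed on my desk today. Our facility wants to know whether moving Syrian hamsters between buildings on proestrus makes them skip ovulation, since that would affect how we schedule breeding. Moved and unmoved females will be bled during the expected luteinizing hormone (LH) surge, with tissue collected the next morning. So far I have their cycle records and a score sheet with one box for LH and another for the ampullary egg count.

Above all, I must open the full length of any oviduct whose ampulla is empty, and write down where the eggs lie as well as how many there are. If the move brings ovulation forward, the eggs may have left the ampulla by morning, and the scheduled bleeds could show nothing. Both boxes would then read negative for a female that had ovulated.

That means taking each tract out whole, from ovary to uterine tip, and working along it with fine needles in buffered saline under magnification. Unmoved females should have cumulus masses in swollen ampullae, which will verify my collection hour for this species.

The sheet needs three outcomes: eggs in the ampulla, suggesting ordinary timing; eggs beyond it, suggesting early release; and none in either completely searched oviduct, meaning none detected so far. I will flag torn tracts and score LH independently.

I do not know whether hamsters respond this way, since even the mouse evidence is sparse. Should eggs turn up low in the tract, dissecting another group sooner would test my interpretation.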